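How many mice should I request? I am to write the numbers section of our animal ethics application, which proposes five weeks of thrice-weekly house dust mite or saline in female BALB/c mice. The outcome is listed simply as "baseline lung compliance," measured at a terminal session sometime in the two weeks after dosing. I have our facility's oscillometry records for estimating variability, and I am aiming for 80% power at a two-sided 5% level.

I can't pick an effect size until I specify the maneuver. Soon after exposure, these mice have almost normal oscillometric compliance and only a small loss in partial loops from air-filled lungs. Full-range loops from degassed lungs show a loss of around a third. Powering for a third and then measuring by oscillometry would waste the animals.

The application must therefore describe the full-range procedure: other mechanics first, then terminal degassing by oxygen absorption under deep anesthesia, a ramp to 40 cmH₂O and deflation to −10 cmH₂O. Our stated aim should stay with that measurement, since a fall wouldn't prove that ordinary breathing suffers.

My first approximation is n ≈ 16 × (SD/Δ)² per group, with Δ one third of the control mean. I'll refine it with a t-based calculation. The SD has to come from full-range measurements, because the facility's records describe a different quantity.

That two-week window must go too. Ten days after this course, only about half the deficit remains, which would roughly quadruple n at the same SD.

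I'll obtain a full-range SD and request numbers for full-range compliance on day three as the primary outcome.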